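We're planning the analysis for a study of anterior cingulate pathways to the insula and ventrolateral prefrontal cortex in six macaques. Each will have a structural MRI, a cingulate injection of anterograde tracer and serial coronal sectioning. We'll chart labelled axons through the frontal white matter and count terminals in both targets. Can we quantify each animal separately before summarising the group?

These thin projections cross massive bundles, which is awkward for any method that infers a path from the pooled signal of all fibers in a voxel. In human diffusion tractography, the anterior–posterior bundles often win and the lateral routes disappear. Dividing directional amplitudes by their standard deviation across subjects can restore them, and requires group data first.

That failure needs an algorithm choosing among competing orientations, and your measurement has none. Tracer travels inside the axons that took it up, however many unlabelled fibers they pass.

So yes, treat each animal separately, with no reweighting. Verify the injection site, count terminals in systematically sampled sections, account for injection size as you normally would, and summarise with the animal as the unit of replication.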